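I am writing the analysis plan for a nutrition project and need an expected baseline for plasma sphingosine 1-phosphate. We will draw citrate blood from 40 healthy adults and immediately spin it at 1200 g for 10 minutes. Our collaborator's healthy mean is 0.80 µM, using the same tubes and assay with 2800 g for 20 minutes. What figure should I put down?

A quick estimate would exceed 0.80 µM to allow for extra platelets, and could have the direction wrong. Your collaborator's long, hard spin can itself raise S1P slightly, perhaps from squeezed erythrocytes.

Get platelet counts for both preparations, since moderate spins clear them unevenly across labs. Only if both are platelet-poor, write 0.9 × 0.80 = 0.72 µM as a provisional guess. Not every lab finds this rise, so process some donors' blood both ways and replace 0.9 with the geometric mean of the ratios, yours over theirs.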